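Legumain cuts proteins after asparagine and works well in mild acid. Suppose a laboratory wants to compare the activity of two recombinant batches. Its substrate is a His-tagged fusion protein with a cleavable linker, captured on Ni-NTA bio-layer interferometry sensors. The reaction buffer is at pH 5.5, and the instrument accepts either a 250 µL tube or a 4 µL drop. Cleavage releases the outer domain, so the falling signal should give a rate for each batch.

Measure cleavage in the drop. Acid weakens the tag's grip, and in a tube intact substrate escapes at a few percent per minute, inflating the apparent activity. In a drop, net loss essentially stops, probably because released protein rebinds. Cut fragments have no tag and still leave.

Use one buffer throughout and shake at 2200 rpm.

1. Record a 30-second baseline in a tube.
2. Saturate the sensor in a drop, trying 14 µM substrate for 60 seconds.
3. Wash in a tube for 60 seconds, without waiting for the decline to end.
4. Wash in a fresh drop for 30 seconds. Expect a level trace once the transfer shift settles.
5. Replace that drop with 4 µL of enzyme.

Fit the linear stretch from about 2 to 10 seconds. The rate is −Δsignal/Δtime in nm/s, less the drop blank, never the tube drift. Compare batches at equal loading, where rate is proportional to enzyme concentration.

Evidence for drop stability is limited, so confirm that buffer and inactive enzyme give nearly flat traces. Keep drops under about five minutes to limit evaporation.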